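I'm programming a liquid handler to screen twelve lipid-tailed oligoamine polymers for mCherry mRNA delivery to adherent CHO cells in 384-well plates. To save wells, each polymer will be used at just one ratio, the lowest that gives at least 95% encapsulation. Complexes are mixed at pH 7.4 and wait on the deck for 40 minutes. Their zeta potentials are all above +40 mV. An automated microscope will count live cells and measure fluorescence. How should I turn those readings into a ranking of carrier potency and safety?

Add more ratios and a size measurement before ranking anything. Your rule puts every polymer where it may have bound the RNA without being plentiful enough to keep the particles separate. Neither high charge nor an acceptable polydispersity index excludes this. An aggregated candidate can look potent and toxic, yet be well tolerated with considerably more polymer, so your ranking could largely reflect particle size.

1. Locate each polymer's dye exclusion plateau and program roughly twofold, fourfold and eightfold higher ratios, with identical RNA per well. Doubling alone may not disperse the complexes.

2. Read diameters on a plate-based light scattering instrument after the full 40-minute wait, and in culture medium if possible. This is the most valuable addition. Treat anything around a micron or larger as potentially toxic. Settling speed scales with diameter squared, so at equal density a fivefold larger particle reaches the cells about twenty-five times faster.

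3. Have the robot rebuild the oversized formulations in buffer near pH 5.4, leaving polymer and RNA amounts untouched. Reserve wells for buffer without complexes and polymer without RNA. When particles shrink and live counts rebound, aggregation is implicated, because the amount of carrier has not changed.

4. For leading candidates, image labeled RNA at about 4, 8 and 24 hours. Coarse spots and an early uptake peak are consistent with settling, whereas dispersed particles may accumulate throughout the day.

5. Rank each polymer at its best dispersed, tolerated ratio, and confirm the finalists with your intended cargo. Large fluorescence differences can shrink to modest functional ones. Prefer adding polymer to acidifying as the first remedy, since acidic mixing can sacrifice delivery.

The evidence behind this is limited, settling is inferred, and pH may alter more than size, so check each polymer individually. Harsher members may be dominated by free-polymer toxicity. If you eventually move to suspension CHO cultures, rank them again there, as any benefit from settling may disappear.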